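If you worked on HIV, you might assume that reporter virus, once integrated, stays at a steady level in a T cell culture. In dividing primary cells it dwindles, probably because cells making viral products are outpaced by the rest.

A yeast geneticist meets a related surprise. With two copies of the GAL1 promoter on a CRISPR plasmid, the biggest colonies tend to lack the edit. They have probably recombined away the costly equipment. In either case, the cells that prosper misrepresent what you started with.

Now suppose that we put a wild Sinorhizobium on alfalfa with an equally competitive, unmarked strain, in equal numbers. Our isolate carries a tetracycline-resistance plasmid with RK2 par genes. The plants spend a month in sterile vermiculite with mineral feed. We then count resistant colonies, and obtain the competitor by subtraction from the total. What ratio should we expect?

Again we are asking growing cells to keep something they can live without, and those that let it go will leave offspring too. The plasmid is our viral DNA, and plasmid-free bacteria are our escaped yeast. Worse, subtraction awards them to the opponent. With half retaining the plasmid, a true tie reads as one to three, and we call a good strain weak.

Will that happen? Some wild Rhizobium isolates readily lose these plasmids, par genes and all. For this Sinorhizobium we can only suspect it, and picking colonies by size won't help. So grow it alone without antibiotic, for twenty generations in broth and a month on alfalfa. Plate nonselectively, and patch at least a hundred colonies onto tetracycline. If virtually all the root colonies grow, expect one to one. If they don't, use strain-specific PCR on sensitive colonies from the mixture to find out whose they are.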